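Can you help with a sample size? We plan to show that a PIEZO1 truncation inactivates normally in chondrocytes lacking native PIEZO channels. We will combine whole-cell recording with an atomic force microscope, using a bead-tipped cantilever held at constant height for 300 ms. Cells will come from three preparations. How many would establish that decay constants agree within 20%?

Before counting cells, notice that constant height leaves the load uncontrolled. Living material gives way with time, and when a shrinking load sets the pace of a response, very different sensors can give similar traces.

I suspect that your chondrocytes will relax and the channels deactivate, so you could demonstrate equivalence precisely while missing a real defect.

With glass probes, strongly impaired PIEZO1 can decay like wild type, probably for this reason. Evidence across labs is mixed and your instrument differs, so check whether cantilever force falls on the same timescale as current.

Base the sample size on cell-attached pressure clamp instead. Pilot both constructs in all three preparations, measuring peak-to-end ratios during near-saturating 500 ms steps, and availability at −60 mmHg after 500 ms at −20 mmHg. Use those variances to power the study, and require equivalence on both measures before calling inactivation normal.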